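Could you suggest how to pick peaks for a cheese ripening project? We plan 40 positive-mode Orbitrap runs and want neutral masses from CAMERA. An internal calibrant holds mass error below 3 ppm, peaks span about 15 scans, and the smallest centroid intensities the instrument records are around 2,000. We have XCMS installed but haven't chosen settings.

Mass drift is the usual worry with a batch like this, but your calibrant takes care of it.

I also considered the fixed entry threshold in peak picking, since such thresholds selectively remove weak but real signals. By default, centWave requires three scans with intensity of at least 100. On centroided TripleTOF data, that can strip away adducts and fragments, leaving lone protonated ions from which CAMERA cannot infer masses.

For that to happen, real ions must register below 100. Everything your instrument records is about twenty times higher or more, and your peaks comfortably exceed three scans. Use centWave with the default `prefilter = c(3, 100)`, match `ppm` and `peakwidth` to your runs, and annotate with CAMERA as usual.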